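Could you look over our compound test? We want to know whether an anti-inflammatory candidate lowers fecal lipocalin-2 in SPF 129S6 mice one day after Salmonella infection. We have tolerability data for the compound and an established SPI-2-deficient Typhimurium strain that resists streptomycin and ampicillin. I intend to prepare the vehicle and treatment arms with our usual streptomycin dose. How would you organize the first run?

First make sure the vehicle arm will have inflammation to suppress. With streptomycin, an SPI-2 mutant may colonize densely yet leave day-one lipocalin-2 near baseline, despite intact SPI-1. Even an effective compound would then appear useless. Ampicillin leaves a different residual microbiota and brings on early colitis more reliably, including in 129S6 mice.

1. Recheck the isolate's ampicillin resistance, since some drug will linger in the gut.
2. Replace streptomycin with a single gavage of 20 mg ampicillin sodium salt in 50 µL sterile water.
3. After 24 hours, take baseline pellets, which should contain little lipocalin-2, and give 5 × 10^7 CFU orally.
4. Start with a few vehicle animals. A day after infection, you want around 10^9 CFU/g feces, lipocalin-2 far above 200 ng/g, and colitis on cecal histology.
5. Once that works, run both arms with identical pretreatment.

Keep the vehicle pilot even if time is short. Support for this regimen is limited to one institution, and your animals' flora may change the size of the response.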